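Seeing carbon cages in a simulation, a hasty reader might decide that the starting hydrocarbons cannot fuse into flat ribbons. The fault may lie in how far their carbon–hydrogen bonds were weakened to encourage fusion. Modest weakening gives ribbons, but more removes the edge hydrogen that prevents curling.

Similarly, complete coupling of a nanobody to liposomes can pass for success. Yet vigorous reduction, meant to free one attachment site, probably exposes two more, leaving less of the intended product. Each result is misread by assuming that the strongest treatment shows the system at its best.

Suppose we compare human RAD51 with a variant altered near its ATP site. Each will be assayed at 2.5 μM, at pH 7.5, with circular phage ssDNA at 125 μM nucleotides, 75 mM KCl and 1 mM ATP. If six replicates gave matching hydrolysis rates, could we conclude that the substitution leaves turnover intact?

The inference rests on one strong dose of a stimulant, and wherever output has an optimum, such a dose may understate what the system can do. DNA, at 50 nucleotides per protomer, is the counterpart of bond weakening and reduction. What it diminishes is the wild-type reference rate, so a defective variant could be cleared. Unlike cages or overweight conjugates, however, the product looks no different, and only other doses will expose the loss.

Matching rates would thus be inconclusive. Human RAD51 loses ATPase activity beyond an optimal amount of ssDNA, by an uncertain mechanism, and can then mimic a variant with nearly twofold lower turnover. Make the comparison near three nucleotides per protomer, here 7.5 μM, and titrate both proteins from zero to 75 μM. A variant peak at higher DNA suggests faulty binding or assembly, whereas a lower, unshifted peak argues against weak binding. Call turnover normal only if the rates agree with wild type near its own peak.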